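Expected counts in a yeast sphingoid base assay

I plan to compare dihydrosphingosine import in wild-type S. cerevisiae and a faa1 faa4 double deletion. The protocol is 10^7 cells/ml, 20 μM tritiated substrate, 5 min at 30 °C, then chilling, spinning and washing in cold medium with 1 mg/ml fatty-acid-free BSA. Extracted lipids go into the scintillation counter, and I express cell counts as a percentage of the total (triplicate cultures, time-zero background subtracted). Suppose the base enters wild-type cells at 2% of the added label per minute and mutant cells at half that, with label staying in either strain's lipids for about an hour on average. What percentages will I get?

Let's put the simple numbers up first. Five minutes at 2% per minute gives 10% in wild type, and half that rate gives 5% in the mutant. Now we can ask whether anything besides import separates those counts.

We measure net accumulation, so faster export from the mutant could look like slower entry. But label stays about an hour in either strain, and the average imported molecule has been inside for only two and a half minutes when we stop. We therefore lose about 2.5/60, or 4%, of what entered, equally in both. For export alone to halve the mutant's counts, its residence time would have to be around three minutes, which our premise excludes.

Next, the base is sticky, and surface-bound label would add to both strains and pull their ratio towards one. That background wouldn't cancel by division, but we wash with BSA and subtract a time-zero value, which accounts for rapid binding and carried-over medium. What remains would have to build up during the incubation and reach around a percent of the added label to matter much. We have no particular reason to expect that, provided each strain has its own identically handled blank.

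Finally, the strains deplete the medium by different amounts. If entry follows the remaining concentration, wild type loses about 5% of its expected uptake and the mutant about 2.5%. This doesn't quite cancel, but it only moves the ratio from 0.50 to 0.51.

So we should get about 9 to 10% of total label in wild type and just under 5% in the mutant, using quench-corrected counts. Export alone gives 9.6% and 4.8%, and including depletion gives about 9.1% and 4.7%. The assay will show the twofold import difference essentially as it is.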